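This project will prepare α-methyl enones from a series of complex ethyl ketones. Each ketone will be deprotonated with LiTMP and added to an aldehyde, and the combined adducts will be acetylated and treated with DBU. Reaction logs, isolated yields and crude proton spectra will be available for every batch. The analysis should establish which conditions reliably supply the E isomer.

We will classify batches first by peak internal temperature during enolization. Comparing only DBU conditions would miss this variable, because elimination need not converge on E. Exceeding −30 °C can give around 25% Z despite recooling, whereas stopping at −50 °C should strongly favor E.

The endpoint will be the E fraction, E/(E + Z), from crude β-vinyl integrals, with E confirmed by an α-methyl to γ-proton NOE. Because supporting evidence covers few substrates, each new ketone will undergo small cold and warm enolizations, both carried through identical eliminations. Preparative batches will default to a 20-minute hold at −50 °C.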